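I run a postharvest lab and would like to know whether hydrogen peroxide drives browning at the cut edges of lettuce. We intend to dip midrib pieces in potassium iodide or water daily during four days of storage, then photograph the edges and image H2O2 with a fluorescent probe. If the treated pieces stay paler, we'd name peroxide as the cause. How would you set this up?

Edge color will reflect everything iodide does, while your probe samples just part of that. In Arabidopsis, iodide also moves superoxide staining, with conflicting results across labs: upward in repeatedly dosed petals (one dye, no quantification), downward in pathogen-challenged or ROS-overproducing mutant roots. For lettuce, presume neither a direction nor stability.

Use several heads. From each dip, stain some pieces with dihydroethidium for superoxide and others with your peroxide probe, imaging the groups identically. Cross-check any superoxide shift with nitroblue tetrazolium, and report browning alongside both readings without naming peroxide the sole cause.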